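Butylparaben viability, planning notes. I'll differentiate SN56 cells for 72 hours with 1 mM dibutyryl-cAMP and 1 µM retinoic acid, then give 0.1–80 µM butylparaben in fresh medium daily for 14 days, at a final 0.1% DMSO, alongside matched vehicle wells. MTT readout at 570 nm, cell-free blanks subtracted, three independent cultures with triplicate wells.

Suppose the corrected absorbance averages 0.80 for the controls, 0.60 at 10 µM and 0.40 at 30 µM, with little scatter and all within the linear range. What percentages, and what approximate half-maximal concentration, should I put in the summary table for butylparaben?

Dividing by the control, I get 0.60/0.80, or 75%, and 0.40/0.80, or 50%. If those figures later proved misleading, what would my controls have missed?

I might suspect two weeks of DMSO, since matched vehicle wells cannot reveal an interaction with butylparaben. But 0.1% is generally well tolerated, daily replacement prevents accumulation, and its independent effect is already in the denominator. It would have to change sensitivity to butylparaben substantially, which I consider unlikely.

Cell-free blanks also cannot tell me whether less formazan means dead cells, slower growth or less reduction per cell. Parabens can affect mitochondrial metabolism, so some contribution is plausible. That would matter if I claimed that half the cells had died, but it leaves the measured MTT response intact.

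I would enter viability by MTT as 100% for vehicle, 75% at 10 µM and 50% at 30 µM, corresponding to decreases of 25% and 50%. The half-maximal concentration is approximately 30 µM, defined as the nominal concentration that halves the MTT signal relative to vehicle after 14 days of daily dosing. A fit across the full 0.1–80 µM series can refine that estimate.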